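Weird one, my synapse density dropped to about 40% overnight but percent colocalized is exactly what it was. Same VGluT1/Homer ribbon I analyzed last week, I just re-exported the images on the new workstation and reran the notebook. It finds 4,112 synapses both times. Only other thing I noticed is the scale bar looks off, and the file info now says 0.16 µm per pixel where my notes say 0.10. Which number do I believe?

Believe last week's density, provided the 0.10 µm in your notes is right, which it very likely is. The new export has almost certainly changed the pixel calibration. Going from 0.10 to 0.16 µm makes the calculated area, and therefore the volume, 2.56 times larger, so the same 4,112 synapses give 39% of the density. Percent colocalized is a ratio of counts, so it doesn't move.

To confirm, open the original acquisition file and read its pixel size, or divide the camera's pixel pitch by the total magnification, allowing for binning. For example, a 6.5 µm camera pixel gives 0.103 µm at 63x and 0.163 µm at 40x, so the new workstation may be assuming the wrong objective. The identical count makes resampling very unlikely, and matching image dimensions in pixels would rule it out. If the records disagree, image a stage micrometer with the original optics.

Then correct the export calibration and rerun, and the old density should return. Regenerate the scale bars and check anything else exported on that machine, since lengths will be 1.6 times too large as well.

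It's also worth having the notebook print the pixel size and section thickness, and stop if they differ from what you expect.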